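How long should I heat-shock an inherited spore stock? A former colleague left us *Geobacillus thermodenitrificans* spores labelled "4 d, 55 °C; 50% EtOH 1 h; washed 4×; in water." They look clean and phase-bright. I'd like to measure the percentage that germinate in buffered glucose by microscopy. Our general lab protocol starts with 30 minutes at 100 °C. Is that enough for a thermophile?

Skip the heat shock for this tube. The ethanol exposure on the label already counts as activation. In *Geobacillus*, adding your standard heating afterwards can leave no more than about one spore in twenty germinating in sugar, and those four washes will not prevent it. Nobody has established the mechanism.

Put the spores straight into buffer at 55 °C, with and without 100 mM glucose. Examine 100–150 per sample immediately and after four hours, and divide the number of dark or grey spores by the total. Record anything under about 5% as below quantification.

Save the 100 °C step for stocks cleaned only with water, which do need it. Whenever someone hands you spores, find out how they were purified before heating them.

This advice rests on limited work from one laboratory, but you can check it by boiling a small aliquot and running it beside the unheated stock. If that aliquot stays bright, spread some on rich agar before calling it dead, because it may well form colonies.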